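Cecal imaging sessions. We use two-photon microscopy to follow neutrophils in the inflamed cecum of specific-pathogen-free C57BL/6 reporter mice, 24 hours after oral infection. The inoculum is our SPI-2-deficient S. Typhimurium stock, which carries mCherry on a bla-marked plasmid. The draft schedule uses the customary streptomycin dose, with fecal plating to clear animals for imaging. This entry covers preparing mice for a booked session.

1. Confirm the stock's existing ampicillin resistance, because residual drug could suppress sensitive bacteria.
2. Replace streptomycin with one gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. After streptomycin, this mutant can colonize densely yet barely inflame by imaging time, despite intact SPI-1.
3. Give 5 × 10^7 CFU orally 24 hours later, once the microbiota is depleted.
4. Pilot before booking, since the evidence comes from one institution. Plating cannot show colitis, so look for day-one fecal lipocalin-2 well above 200 ng/g and confirm by histology.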